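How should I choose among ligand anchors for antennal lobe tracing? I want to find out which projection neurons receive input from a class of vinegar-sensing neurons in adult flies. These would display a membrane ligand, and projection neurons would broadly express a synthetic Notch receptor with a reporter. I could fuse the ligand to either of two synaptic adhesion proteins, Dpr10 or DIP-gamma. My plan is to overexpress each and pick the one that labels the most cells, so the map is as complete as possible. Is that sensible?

Picking the biggest count rewards false connections. Both of those fusions can, when overexpressed, label projection neurons outside the donor glomerulus, likely through ligand at nonsynaptic sites. Seeing an anchor at active zones would not clear it either, as neurexin fusions get there and can make the same error.

Rank your anchors by whether they spare known non-partners. Add synaptobrevin and syndecan fusions to the comparison, one per cross, with a receptor bearing the intracellular domain of neuroligin. These two label uniglomerular neurons only where the donors terminate, although they sometimes miss a glomerulus altogether. Different labs see different performance, so measure it in your flies.

Collect 10–20 lobes for every ligand and a set lacking the donor driver. Make two tallies per lobe: uniglomerular neurons with dendrites in your vinegar glomerulus, and those with dendrites in any other. If the second tally exceeds the driverless level, switching anchors or reducing expression may help, and the changed line needs scoring again.

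Choose an anchor that recovers the expected cells with the second tally at background, even if it labels fewer neurons overall.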